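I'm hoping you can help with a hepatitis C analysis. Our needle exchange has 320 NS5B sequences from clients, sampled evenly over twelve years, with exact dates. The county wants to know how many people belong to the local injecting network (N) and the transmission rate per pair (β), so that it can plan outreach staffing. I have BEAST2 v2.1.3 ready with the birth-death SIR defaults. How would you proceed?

A quick default run could have the county planning for five times too many people, with β understated around tenfold. Take only removal and sampling rates from it directly. Cross-check N and β with tree-kernel approximate Bayesian computation, which is generally stronger on this pair and weaker on those rates.

First, time-scale a rooted, bifurcating maximum-likelihood tree. Each candidate parameter set needs ten simulated trees, randomly trimmed to 320 tips. Ladderize everything and express branches relative to each tree's mean length.

Next, pair every internal node of yours with every simulated one, totaling Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) to obtain K. Tips and differing child configurations contribute zero, and d² adds up squared child branch length differences. The ten values of K(A,B)/√[K(A,A)K(B,B)] average to k.

Then take 10,000 symmetric steps under uniform priors, accepting step t with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t).

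This bias is not firmly established, and not every lab sees it. Measure each method's error on simulations mimicking your data instead of simply dividing by five.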